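Three DNA variants are used to decide whether a Staphylococcus aureus CC398 isolate belongs to livestock. They mark the farm lineage common in Europe and North America, so a separate Chinese farm lineage comes out as human. A test established on one branch of a family can exclude only that branch.

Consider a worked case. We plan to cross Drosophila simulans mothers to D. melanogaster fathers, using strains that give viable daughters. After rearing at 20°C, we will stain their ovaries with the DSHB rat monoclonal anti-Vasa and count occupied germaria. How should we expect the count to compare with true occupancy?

Here too, one narrow test covers two lineages, and members of the unrecognised one will be scored negative. The antibody matches the typing assay, and simulans Vasa the Chinese lineage. The match is imperfect, because a hybrid cell carries both alleles and escapes only if it lacks detectable melanogaster protein. The count may therefore be low, but this cross direction needs its own check.

With melanogaster mothers, hybrids show only simulans Vasa from germarium through stage 3, and the monoclonal, which cannot detect it, makes occupied germaria look empty. Score the reciprocal cross with an antibody validated on both species, adding the monoclonal in a second channel. Among germaria positive with the first, the fraction negative with the monoclonal estimates its miss rate.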